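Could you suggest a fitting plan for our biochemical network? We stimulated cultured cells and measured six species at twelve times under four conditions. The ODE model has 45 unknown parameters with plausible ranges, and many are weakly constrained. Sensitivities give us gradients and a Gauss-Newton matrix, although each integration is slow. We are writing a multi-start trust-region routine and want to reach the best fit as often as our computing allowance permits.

Make each step in the plane spanned by the gradient and the Newton direction. Slow integration makes an exact, full-dimensional subproblem solution look like a free upgrade, yet it usually yields fewer successful starts per gradient evaluation. The likely explanation is greater exposure to errors in your approximate Hessian.

Given gradient g, approximation B and radius Δ, proceed as follows.

1. Record in v each parameter's distance to the finite bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Calculate −H⁺ĝ by SVD-based least squares. Should H be indefinite beyond roundoff, take the eigenvector of its most negative eigenvalue instead.
3. Orthonormalize that vector and ĝ to form Q, keeping one column if they are parallel.
4. Minimize ĝᵀQq + ½qᵀQᵀHQq exactly under ‖q‖ ≤ Δ, and propose DQq.
5. If the proposal crosses a bound, compare the truncated step, the constrained gradient step and the reflected step, allowing repeated reflections. Take the best predicted decrease, and reject any predicted increase.

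Retain your plausible ranges, since widening or removing them tends to make fitting worse.

For further gains, work on the Hessian. Build BFGS in the background while using Gauss-Newton, and change over permanently after 50 consecutive iterations with an unchanged radius. The benefit is typically modest, and some models do worse.

Findings on the two solvers are mixed, so try both on the same starting points first. Call a run successful if it ends within two negative log-likelihood units of the best fit from either. Examine successes both as a count and per total gradient evaluations, since early termination can conceal losses. Also log how often H is indefinite and how often the radius stays put, which happens when actual over predicted decrease lies between 0.25 and 0.75. Adopt the exact solver if it is clearly ahead.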